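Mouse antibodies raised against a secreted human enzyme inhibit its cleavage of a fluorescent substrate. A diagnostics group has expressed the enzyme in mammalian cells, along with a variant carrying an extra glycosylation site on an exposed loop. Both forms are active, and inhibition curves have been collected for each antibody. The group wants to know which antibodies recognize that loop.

Inhibition requires binding, and an added glycan can prevent binding by covering a contact, obstructing an approach to adjacent surface, or altering local structure through the substitution itself. Antibodies to different sites can therefore produce the same shifted curve.

It follows that each neighboring surface needs its own probes. Add a second glycan separately across the candidate site, mutate adjoining patches, and include a distant-binding inhibitory control. Compute 100 × parent IC50 / variant IC50, flag values under 50%, and interpret them jointly.

HIV-1 BG505 Env supplies the model. Its 289 knock-in, P291S, blocks both glycan hole and C3/V4 antibodies, so the 241, 289 and 465 knock-ins are read beside C3/V4 mutants. The extra probes overlap too: 241 can block fusion-peptide antibodies, while 357–360 and 396 affect both C3/V4 and C3/465. Among C3-region responses, needing glycans 339/392 favors C3/V4, whereas sensitivity to only the 465 knock-in favors C3/465, though that separation is unproven.

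Those positions will not transfer, and the frequency of such confusion is unknown. Check your enzyme assignments against Fab footprints.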